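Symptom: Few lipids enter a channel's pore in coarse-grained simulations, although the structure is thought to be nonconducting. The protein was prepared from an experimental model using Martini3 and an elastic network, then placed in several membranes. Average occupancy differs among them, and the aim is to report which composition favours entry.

Explanation: Water in a pore can govern both lipid occupancy and its sensitivity to composition. A cavity that dewets atomistically may stay hydrated here, perhaps because the network blocks the necessary rearrangements. Longer runs may simply sample more of that wet state.

Action: Measure cavity water, then prepare a hydrated and a water-excluded system for every membrane. To exclude water, delete it from the cavity and centre a repulsive sphere, acting on water alone, on a ring of pore-lining backbone beads. Use short runs to find a radius and stiffness that leave the surroundings wet. Because the sphere is fixed, hold the backbone at roughly 1 kJ/mol/nm² in both systems.

Gather tens of microseconds per condition, with independent replicas for error bars. Tally water, headgroups, tails and individual lipids. Present the membrane comparison once per state, allowing that dry occupancy may be far higher and indifferent to composition.

Scope: Only limited BK simulations support this advice, so consult atomistic results where available. Skip water exclusion for pores known to remain hydrated.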